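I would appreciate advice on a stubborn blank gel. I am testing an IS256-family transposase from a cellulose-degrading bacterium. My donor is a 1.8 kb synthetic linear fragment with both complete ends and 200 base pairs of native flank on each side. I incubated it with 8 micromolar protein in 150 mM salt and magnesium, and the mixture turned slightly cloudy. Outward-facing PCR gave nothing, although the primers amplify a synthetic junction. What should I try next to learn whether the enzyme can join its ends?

A product in this assay requires soluble, active protein to pair the ends and join one strand across them. The reaction is inefficient, so losing active enzyme can easily leave a blank lane. Supercoiled plasmid donors can also give blanks, which is why they are cut before the enzyme goes in. Your fragment is linear and cannot hold supercoils, so keep it and troubleshoot the protein as usual. The cloudiness suggests aggregation.

1. Spin a fresh protein aliquot and measure the concentration in the supernatant, so that you know how much is soluble.
2. Try 0.1, 0.25 and 0.5 micromolar protein with a fixed amount of donor. Transposases of this family can aggregate at a few micromolar in physiological salt, although you will need to find your own enzyme's limit.
3. Include a no-protein or inactive-mutant reaction and a fragment carrying only one end. These reveal bands that do not come from joining the donor's two ends.
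4. Stop samples at several times, since the right incubation has to be found by experiment.
5. Clean up the DNA and repeat the outward-facing PCR. Spike a little synthetic junction into a separate portion to check for inhibition, keeping it well away from the other tubes.
6. Look for a product equal to the two primer-to-end distances added together, plus a spacer of several base pairs.
7. Clone any candidate band and screen a few dozen colonies, because true junctions may be a minority. Sequence them and match each spacer to a flank, which identifies the end that was attacked.
8. If the lanes stay blank, test integration of precleaved end oligonucleotides into a supercoiled target. Include the whole subterminal binding site, as ends below about 25 base pairs may work poorly.

If integration works, vary the metal and buffer for joining. If it also fails, prepare fresh protein before drawing conclusions about the element.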